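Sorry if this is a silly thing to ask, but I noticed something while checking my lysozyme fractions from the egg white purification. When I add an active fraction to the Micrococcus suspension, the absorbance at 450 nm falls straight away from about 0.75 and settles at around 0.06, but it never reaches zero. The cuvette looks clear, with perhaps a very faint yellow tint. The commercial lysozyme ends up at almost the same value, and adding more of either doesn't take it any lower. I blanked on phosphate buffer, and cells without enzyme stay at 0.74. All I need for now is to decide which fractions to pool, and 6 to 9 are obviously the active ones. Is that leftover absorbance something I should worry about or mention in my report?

No, that leftover absorbance is normal, and you can go ahead and pool fractions 6 to 9. The reading at 450 nm is mostly light scattered by intact cells. Lysozyme breaks their walls, but membrane fragments and other debris remain and still scatter a little. Micrococcus also contains yellow carotenoid pigments that absorb around 450 nm, which fits the tint you see. Your buffer blank contains none of this, so you wouldn't expect to reach zero.

Your controls back this up. The cells are stable without enzyme, commercial lysozyme reaches the same endpoint, and adding more changes nothing, so the reaction has simply finished.

For the report, one sentence is enough, such as: "A450 fell from about 0.75 to 0.06 with both the active fractions and commercial lysozyme, with the residual absorbance attributed to cell debris and pigment."

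If you later need activity figures for a purification table:

- Use the initial slope, since even a weak fraction can eventually reach the same endpoint. There is no need to subtract the 0.06.
- Dilute the enzyme until the fall is steady for a couple of minutes, at roughly 0.02 to 0.04 per minute.
- Save a little of each fraction and the starting material before pooling, and note the volumes, so you can calculate yield and specific activity.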